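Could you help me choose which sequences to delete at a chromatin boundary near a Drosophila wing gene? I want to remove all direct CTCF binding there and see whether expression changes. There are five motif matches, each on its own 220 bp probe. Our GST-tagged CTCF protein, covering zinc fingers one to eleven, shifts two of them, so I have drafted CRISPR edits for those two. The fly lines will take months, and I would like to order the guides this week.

The usual move is to delete whatever shifted, but the fingers alone can miss real Drosophila CTCF sites. Your other three matches remain open questions. If one still recruits CTCF, unchanged expression could wrongly persuade you that the protein is dispensable there.

Before ordering, make GST-CTCF from the whole open reading frame. E. coli can yield enough active protein, and the intact fusion should be about 120 kDa.

Retest all five probes, beginning at 0.2 µg and titrating. Allow 15 minutes at room temperature in a zinc-containing binding buffer with poly(dI-dC). Run a 3.5% native polyacrylamide gel in TAE at 12 V/cm for three hours at 4°C. Include a known site, unrelated DNA and GST by itself.

Provided those controls behave, add every newly shifted match to your deletion list. Drop a match only if it stays free over the whole series while the known site shifts. The evidence is too limited to predict whether your list will grow.

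Finally, use chromatin immunoprecipitation to check that CTCF occupies the boundary in wing tissue and disappears after editing.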